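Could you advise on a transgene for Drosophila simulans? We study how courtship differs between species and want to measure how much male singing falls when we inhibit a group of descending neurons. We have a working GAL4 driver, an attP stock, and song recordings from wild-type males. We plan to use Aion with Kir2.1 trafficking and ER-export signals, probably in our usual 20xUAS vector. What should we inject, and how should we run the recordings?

Inject a 5xUAS version first. In melanogaster larvae, that is enough for Aion with these signals to silence, whereas 20xUAS can impair behavior without activation. Males that already sang poorly could still show a light effect, and you would underrate the neurons. The evidence covers one neuron type and does not extend to your species or to every opsin. For KCR1 in melanogaster, I would recommend the validated 20xUAS lines.

Begin by recording unlit, retinal-fed males carrying both transgenes, alongside driver-only and effector-only males. If their song differs, remove stray light, deliver 595 nm closing light, and record again. Reduce expression if the difference remains.

Once that baseline is normal, record before opening, after opening, and after closing. Try about 5 seconds of 460 nm light at 8 mW/cm², which may need adjusting for adults. Compare with Kir2.1 under the same driver.

Stay at 5xUAS if inhibition and recovery are adequate. Add copies only if silencing is weak with ample retinal and light, keeping the landing site and repeating the unlit comparison.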